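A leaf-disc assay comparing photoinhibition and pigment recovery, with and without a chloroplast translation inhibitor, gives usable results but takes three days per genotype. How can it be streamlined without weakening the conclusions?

The biggest saving is usually to run genotypes side by side and let fluorescence carry the photoinhibition time course, keeping HPLC for a few decisive points. Assuming you now run them one at a time, I would do the following.

1. Batch four to six genotypes in multiwell plates, with the same reference genotype in every run. Randomise positions and check that light and temperature are even.

2. Load the inhibitor the evening before. Floating discs overnight in darkness on 1 to 3 mM lincomycin is a common starting point and doubles as dark adaptation. Treat water controls identically, and check that starting Fv/Fm is unaffected.

3. Follow the same discs throughout, ideally with an imaging fluorometer. Measure before light, after exposure, and at about 1, 3 and 6 hours of recovery, allowing a consistent 20 to 30 minutes of darkness before each reading.

4. Take pigments at just three points: before light, at the end of exposure, and at the recovery time that best separates your existing pigment curves. Freeze parallel discs immediately, store them at −80 °C and extract in batches for overnight injection from a cooled autosampler.

5. Shorten the exposure only if it is a bottleneck. One to two hours that lowers Fv/Fm by 30 to 50% in the reference is usually enough, but much brighter light can change the balance of damage and repair.

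6. Cut technical replicates before biological ones. Keep four to six plants per genotype, split each plant's discs across treatments, and spread the plants over at least two independent runs.

Keep both inhibitor and water treatments for every genotype, since that comparison separates damage from repair. Run pigments on both even when their Fv/Fm matches, because streptomycin can slow zeaxanthin epoxidation without any extra photoinhibition showing. This may follow from blocked repair, so check your own pigment curves for it if you use another inhibitor. For a large collection, screen by fluorescence first and run pigments on the interesting lines, accepting that you may miss pigment-only differences.

Before switching, drop the extra time points from your existing data and see whether the conclusions hold. If they do, expect about two days per batch, plus HPLC time.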